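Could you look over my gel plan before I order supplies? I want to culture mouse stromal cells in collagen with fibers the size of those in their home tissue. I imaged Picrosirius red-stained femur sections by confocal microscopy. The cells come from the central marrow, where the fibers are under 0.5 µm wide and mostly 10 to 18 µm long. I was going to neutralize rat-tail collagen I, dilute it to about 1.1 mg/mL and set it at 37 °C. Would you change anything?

Go ahead as planned. Standard gels become a poor match when the target has long, thick bundles, as perimysium, lung and the bone matrix itself do. Those call for crowding with 8 kDa polyethylene glycol at 100% fractional volume occupancy, since even cold gelation tends to fall short. Although your sections are from femur, your target is the marrow, and its short, fine fibers are what plain collagen already resembles. Crowding would make them too large.

Keep the collagen on ice while you bring it to physiological salt concentration and pH 7.5. Dilute to 1.1 mg/mL, including the cells if you want them embedded. Cast it, leave it at 37 °C for an hour, and cover it with medium.

Image a spare gel by confocal reflectance, then run the same ridge detection on gel and marrow images. Widths this small approach the optical resolution limit, so don't tune the recipe to tiny differences. Record the stiffness as well, and bear in mind that similar fiber size does not guarantee similar density or alignment.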